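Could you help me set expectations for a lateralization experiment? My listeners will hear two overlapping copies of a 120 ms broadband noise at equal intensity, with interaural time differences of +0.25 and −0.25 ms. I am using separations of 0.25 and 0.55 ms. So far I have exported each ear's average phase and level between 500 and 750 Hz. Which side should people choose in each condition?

Widen your export to the full spectrum first, because that band points toward the lag in both conditions.

At 0.25 ms, separation equals the interaural difference. The lag-side ear is never weaker, so predict lag responses.

At 0.55 ms, the louder ear alternates with frequency, leaving little net pull, so predict lead responses. Even with neutral average phase, the overlapping portion supports the lead. A plausible explanation is that listeners favor moments when within-band envelopes rise, when timing tends to point that way.

Pilot both separations, since the reversal is only coarsely mapped.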